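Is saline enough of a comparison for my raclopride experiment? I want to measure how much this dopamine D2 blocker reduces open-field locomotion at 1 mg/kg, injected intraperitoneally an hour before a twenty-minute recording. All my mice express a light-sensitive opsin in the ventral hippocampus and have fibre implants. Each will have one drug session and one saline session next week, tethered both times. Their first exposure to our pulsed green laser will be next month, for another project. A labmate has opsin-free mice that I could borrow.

Most people would start with a paired comparison of drug against saline, and for your question that is correct.

Borrowing those mice would matter if you were claiming that a light-evoked effect persists under the drug. After 1 mg/kg raclopride, even opsin-free mice cover more ground in an open field while green pulses are delivered to the ventral hippocampus. They do not do this undrugged. A persistence claim therefore has to rest on opsin mice rising more than opsin-free mice given the same drug and light.

Your recordings, however, will be finished before the laser is ever switched on. There is no light period whose activity could be misattributed to the opsin. Any change that the drug produces over the twenty minutes is part of the drug effect you want to measure.

Here is how to run it.

1. Randomly assign half the mice to raclopride first and half to saline first, so that familiarity with the arena is balanced across treatments.
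2. Leave three days between sessions, which is a workable gap for raclopride.
3. Use the same injection volume, one-hour wait, tether, room lighting and time of day on both occasions.
4. Calculate distance per minute over the same twenty minutes in each session, with the same tracking settings.
5. Subtract each mouse's saline value from its raclopride value. A negative number means that it moved less on the drug.
6. Average these differences. The 95% confidence interval is the mean plus or minus t × s/√n, where s is the standard deviation of the differences, n is the number of mice, and t is the two-sided critical value for n − 1 degrees of freedom.

Go ahead with your own mice, and report that mean and interval as the effect of raclopride on locomotion.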